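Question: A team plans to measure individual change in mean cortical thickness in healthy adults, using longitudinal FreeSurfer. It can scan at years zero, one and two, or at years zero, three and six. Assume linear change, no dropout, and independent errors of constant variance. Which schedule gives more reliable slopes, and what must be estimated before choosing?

Model answer: The outcome is an average over parts, and averaging suppresses true differences as well as error. In the healthy adult cortex these losses are roughly proportional, so mean thickness is little more reliable than a typical region. Overlooking this misleads anyone choosing between measures or promising a particular reliability.

This team, however, is ordering two schedules for the same measure. Whatever averaging does to slope variance, S, and error variance, E, it does under both. Reliability is S/(S + E/T), where T is the sum of squared deviations of scan times from their mean.

The short schedule has T = 2 and the long one T = 18. For any positive S and E, the second wins, wherever the mean ranks among regions. Nothing needs estimating for this choice, and the team should scan at years zero, three and six.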